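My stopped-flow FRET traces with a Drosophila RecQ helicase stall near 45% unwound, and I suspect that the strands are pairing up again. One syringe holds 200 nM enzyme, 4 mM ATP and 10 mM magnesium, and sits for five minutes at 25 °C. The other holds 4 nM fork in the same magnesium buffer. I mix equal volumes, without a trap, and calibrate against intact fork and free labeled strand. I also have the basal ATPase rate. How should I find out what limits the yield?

A low plateau can arise from the protocol when a helicase waits on DNA without nucleotide and is then started with ATP. Your enzyme already spends five minutes with ATP and magnesium before it meets the fork, so that explanation does not apply. Go ahead with the usual checks, beginning with reannealing.

1. Measure reannealing directly. Mix the two separate strands at 2 nM each in reaction buffer at 25 °C, and follow FRET for the length of a normal trace. Substantial pairing in that time makes it a credible limit. Repeat with enzyme but no ATP, since some helicases promote annealing.

2. Titrate an unlabeled capture strand into the unwinding reaction, keeping it as short and dilute as practical. A higher plateau supports reannealing. A lower one is ambiguous, because single-stranded DNA can also trap enzyme.

3. Calculate the ATP used before mixing as basal kcat × 200 nM × 300 seconds, with kcat per second, and compare it with the 4 mM in the syringe. Use the actual waiting time for later shots. If consumption is appreciable, add a regenerating system. Simply adding more ATP can alter the magnesium balance and reduce activity.

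4. Test for inactivation. Hold enzyme at 25 °C for increasing times before assaying it. Also run a reaction to its plateau in a cuvette and add fresh enzyme. Renewed unwinding suggests that active protein was limiting.

5. Fit each condition to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting the second term if one suffices. Compare both A1 + A2 and the rates, and confirm that an ATPase-dead mutant gives no unwinding signal.

6. Report the plateau as a multiple-turnover yield on this fork, stating that the enzyme was preincubated with ATP and the reaction was started with DNA.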